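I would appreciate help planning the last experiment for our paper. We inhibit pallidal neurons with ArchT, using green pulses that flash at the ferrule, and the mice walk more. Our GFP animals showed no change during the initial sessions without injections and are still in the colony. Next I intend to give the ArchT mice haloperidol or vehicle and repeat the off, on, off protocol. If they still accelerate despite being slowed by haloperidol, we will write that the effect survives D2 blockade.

Your GFP mice have only ever seen those flashes while undrugged. Haloperidol could change their response to light delivery, so acceleration in drugged ArchT mice might occur even with the optogenetic effect fully blocked. Light-off periods cannot detect this.

1. Bring the GFP mice back. Give both groups haloperidol and vehicle in counterbalanced order with a washout, matching power and previous exposure. Cover the ferrules too, although shielding is an untested remedy.

2. Calculate each session's Δ as light-on minus baseline distance per minute, in absolute units.

3. Compare the GFP animals' Δ between treatments first, because pooling can hide a drug-specific rise.

4. Estimate S = mean Δ(ArchT) − mean Δ(GFP) for each treatment, with confidence intervals. Test attenuation with S(haloperidol) − S(vehicle), sizing the groups for that contrast from pilot variability.

Write that the effect survives only if S(haloperidol) is reliably positive. Two rising groups and a wide interval leave the question open. The evidence for this artefact is limited to one drug, dose and setup, so let your GFP sessions establish its size here.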